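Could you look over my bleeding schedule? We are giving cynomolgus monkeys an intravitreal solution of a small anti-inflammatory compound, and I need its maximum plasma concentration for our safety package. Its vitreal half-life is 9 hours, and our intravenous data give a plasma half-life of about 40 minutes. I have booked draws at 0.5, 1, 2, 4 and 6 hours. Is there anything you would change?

Keep those draws and add 9, 12, 16, 20, 27, 36 and 54 hours. Drug can linger between vitreous and blood, so your schedule might end before the peak. Results vary among laboratories, and some compounds peak early, so check both possibilities.

First simulate direct transfer at the vitreal rate, k1. Then insert a transit compartment that empties into plasma at k2, trying values from k1/3 to 3·k1. Once samples arrive, fix the vitreal and intravenous parameters, fit k2 to the plasma concentrations, and see which model follows the rise, peak and tail.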